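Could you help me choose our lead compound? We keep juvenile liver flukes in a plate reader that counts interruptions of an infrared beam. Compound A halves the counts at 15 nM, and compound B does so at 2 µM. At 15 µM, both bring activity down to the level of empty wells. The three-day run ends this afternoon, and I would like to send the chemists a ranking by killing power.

Keep the plates, because beam counts cannot rank killing. Flukes can lie still yet alive for days at a thousand times the motility IC50, so B could be the better killer.

After the final reading, wash the juveniles and stain them with fluorescein diacetate and propidium iodide, alongside solvent and known-dead controls. Count green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately. Compare the compounds at each dose using 100 × viable / examined. Until then, send the chemists a motility ranking, with survival marked "not determined".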